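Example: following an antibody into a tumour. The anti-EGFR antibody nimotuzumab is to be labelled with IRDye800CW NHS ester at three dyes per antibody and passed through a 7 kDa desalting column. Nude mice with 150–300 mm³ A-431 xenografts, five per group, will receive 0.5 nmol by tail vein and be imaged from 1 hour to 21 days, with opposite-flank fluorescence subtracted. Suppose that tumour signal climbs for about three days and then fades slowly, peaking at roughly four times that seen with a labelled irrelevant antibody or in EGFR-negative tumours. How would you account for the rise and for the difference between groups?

I'll follow the dye, since that is what the camera sees. In the labelling reaction it either attaches to antibody or hydrolyses. The free form is about 1 kDa, so the column should retain most of it. Could the remainder lodge in the tumour? It would have to supply much of the signal for days, and do so selectively with nimotuzumab in EGFR-positive tumours. This highly water-soluble dye clears mainly through the kidneys within hours to a day, and both controls would receive similar contamination. It cannot plausibly explain a three-day rise or a fourfold difference.

Once injected, the conjugate circulates for days. Some goes to the liver and is degraded, but the amide linkage is stable in plasma, and released dye fragments are mostly excreted and have no reason to seek EGFR. Another portion slowly crosses leaky tumour vessels. An irrelevant IgG does this too and lingers because drainage is poor, which accounts for the control signal. Flank subtraction removes much of the general blood and tissue background, while the controls measure this passive accumulation.

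Inside an A-431 tumour, nimotuzumab meets abundant EGFR and binds with both arms, so much less washes out. Some is then internalized and digested, leaving charged dye fragments in the cells for a time. Late fluorescence therefore need not represent intact antibody on the surface, but it still records delivery through EGFR. Tissue attenuation limits how much light I collect, though with similarly sized tumours it should not create a fourfold gap.

I would attribute the rise to continued delivery from the blood combined with receptor binding and retention. The peak comes when falling blood levels no longer offset losses, and the fade reflects dissociation, degradation and dye efflux. The roughly fourfold excess over both controls is good evidence of EGFR-specific accumulation on top of passive IgG uptake.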